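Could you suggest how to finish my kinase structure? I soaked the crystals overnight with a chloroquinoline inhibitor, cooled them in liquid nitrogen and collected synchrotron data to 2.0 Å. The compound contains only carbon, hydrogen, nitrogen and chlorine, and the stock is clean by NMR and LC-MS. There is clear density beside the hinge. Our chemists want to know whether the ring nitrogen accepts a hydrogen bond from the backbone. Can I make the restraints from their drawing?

The standard route takes connectivity from the chemists' drawing, and its weakness is that stock analysis cannot reveal changes inside the crystal. That matters for quinoline N-oxides, where oxygen can shift onto a ring carbon, apparently in the beam, making the nitrogen a donor. Your inhibitor contains no oxygen, so that rearrangement cannot occur. Go ahead and generate restraints from the drawing. Fit the difference density, using the chlorine to orient the ring, then refine and validate normally. A well-aligned backbone NH, with the two nitrogens about 3 Å apart, supports your hydrogen bond.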